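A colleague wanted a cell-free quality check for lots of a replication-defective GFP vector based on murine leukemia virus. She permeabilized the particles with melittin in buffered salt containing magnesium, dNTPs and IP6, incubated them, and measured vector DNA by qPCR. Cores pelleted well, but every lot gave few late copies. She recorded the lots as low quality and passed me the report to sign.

I would hold the report, because her reaction lacked millimolar ribonucleotides. Permeabilized MLV makes little long DNA without them, even when given IP6 and dNTPs. She should repeat each lot with and without 6.7 mM neutralized ATP, keeping IP6 at 40 µM, and compare late products. CTP at 6.7 mM is an alternative. Her pellets do not validate the buffer, since GTP, UTP and excess IP6 all preserve cores while leaving synthesis poor. This requirement comes from one MLV buffer system, and the paired tubes will show whether her vector shares it.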